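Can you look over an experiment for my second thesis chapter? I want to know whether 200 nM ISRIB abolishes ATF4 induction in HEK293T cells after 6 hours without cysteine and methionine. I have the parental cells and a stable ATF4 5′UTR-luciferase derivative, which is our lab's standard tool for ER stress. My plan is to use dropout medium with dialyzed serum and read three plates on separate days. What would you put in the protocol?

Reporter activity and endogenous ATF4 can give different answers in starved cells, even when they agree under ER stress. In HEK293T cells without cysteine and methionine, 200 nM ISRIB removes all of the modest luciferase induction at 7 hours, but only some of the ATF4 protein at 5 hours. With tunicamycin, it blocks both. Three consistent plates could therefore support "abolishes" while your cells still contain induced ATF4.

The essential addition is a Western for endogenous ATF4 in the parental cells at your 6-hour endpoint. Include fed, starved and tunicamycin-treated dishes, each with and without ISRIB, and quantify the bands against a loading control. Should a band survive in the starved, drug-treated lane, a blocked tunicamycin response tells you the ISRIB was active. Rest the chapter's protein claim on this blot. It is able to detect the residual ATF4, although whether it beats luciferase in the very same samples is still an open question.

If you would like to use the plates for later starvation experiments, qualify them as follows.

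1. Prepare the reporter derivative in triplicate under three conditions: complete medium, dropout medium and 2 µg/ml tunicamycin. Run each with and without 200 nM ISRIB, for 18 cultures in all.
2. At 6 hours, quantify both luciferase and ATF4 protein.
3. Verify that ISRIB blocks the tunicamycin response in both assays. Verify also that starvation alone raises each signal enough that a partial decrease could be told from a complete one.
4. With those controls satisfied, compare inhibition under starvation. If it is similar in the two assays, the reporter is usable for that line at 200 nM and 6 hours only. If it differs, or a control fails, stay with Westerns.

Write "abolishes" only if the parental cells' band returns to the fed level. If it falls partway, write "partly reduces".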